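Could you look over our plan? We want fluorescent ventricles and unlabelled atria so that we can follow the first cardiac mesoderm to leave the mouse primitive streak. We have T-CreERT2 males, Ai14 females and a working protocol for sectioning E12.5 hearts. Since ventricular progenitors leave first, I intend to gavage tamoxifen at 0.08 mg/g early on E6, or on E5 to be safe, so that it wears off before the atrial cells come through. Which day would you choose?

Neither day is likely to give you that pattern. Tamoxifen acts for at least 24 hours, and atrial progenitors follow within hours, when T drives CreERT2 more strongly. Expect the E6 dose to label atria about three times as completely as ventricles. The E5 dose pairs leftover drug with weak Cre, giving sparse label with no assurance of atrial exclusion.

I would change the driver.

1. Cross Foxa2-CreERT2 to Ai14, because atrial progenitors lack this driver.
2. Mate for two hours and call that E0. Stage parallel litters by morphology, since embryos of equal age vary.
3. Gavage at E6 plus 21 hours.
4. At E12.5, divide labelled myocardial area by total myocardial area in each chamber. An early heart tube cannot show that the atria were spared.

Plan for roughly a tenth of the ventricular muscle to be labelled, with some blank hearts and some label in outflow tract, endoderm and axial mesoderm. Such low coverage may reflect inefficient recombination, so do not treat it as the size of the lineage.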